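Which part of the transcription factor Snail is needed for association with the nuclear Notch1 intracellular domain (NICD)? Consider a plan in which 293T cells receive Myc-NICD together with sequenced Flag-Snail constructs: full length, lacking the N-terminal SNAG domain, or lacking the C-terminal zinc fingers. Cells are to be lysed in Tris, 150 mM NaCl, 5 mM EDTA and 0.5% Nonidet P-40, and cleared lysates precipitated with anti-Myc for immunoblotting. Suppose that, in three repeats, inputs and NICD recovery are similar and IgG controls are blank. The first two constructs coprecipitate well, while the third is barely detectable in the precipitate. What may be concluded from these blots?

Coprecipitation with deletion constructs works best for soluble, modular proteins that can meet each other and stay folded in the lysis buffer. Snail is reasonably modular, with a flexible N-terminal half and a compact zinc-finger region, and the similar inputs show that all three versions reach the soluble lysate. Its nuclear location and dependence on zinc need a closer look.

The zinc fingers carry nuclear import signals, so their removal could separate Snail from NICD. To explain an almost complete loss of signal, however, the fragment would have to be largely excluded from the nucleus and also fail to bind after lysis. At roughly 17 to 20 kDa, it is small enough to diffuse through nuclear pores, although export may shift it toward the cytoplasm. Moreover, both overexpressed proteins share one lysate throughout the antibody incubation, where an intact binding site would have another opportunity to act. Altered localization could reduce recovery, but is unlikely to be the main explanation.

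EDTA can strip zinc from fingers, yet full-length and SNAG-deleted Snail coprecipitate well in the same buffer, so chelation has not abolished the association. The fingers also bind DNA, which could bridge the proteins. Clearing this mild lysate removes most chromatin, making that less likely, though nuclease treatment would check it. Bridging by another protein remains possible, as in any lysate experiment, and bears on whether the contact is direct.

The blots therefore support the conclusion that Snail's C-terminal zinc-finger region is needed for efficient association with NICD under these conditions, while the SNAG domain is dispensable. They do not show that the fingers are sufficient or that they touch NICD directly. Those further claims would require a fingers-only construct and binding of purified proteins, respectively.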